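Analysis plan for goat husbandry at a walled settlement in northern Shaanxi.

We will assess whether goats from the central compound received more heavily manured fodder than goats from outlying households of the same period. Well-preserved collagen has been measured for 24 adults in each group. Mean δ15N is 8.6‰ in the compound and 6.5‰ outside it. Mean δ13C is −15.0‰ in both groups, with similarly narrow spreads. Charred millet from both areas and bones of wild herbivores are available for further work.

A natural forage correction matters when one group eats more C4 plants than another. Wild C4 herbs in semi-arid northern China can exceed accompanying C3 herbs in δ15N by approximately 2.3‰, or 1–5‰ by species. That offset, multiplied by the difference in C4 intake, would then be subtracted. It is not found consistently, and anyone applying it should verify it in local unmanured vegetation.

Our groups have matching δ13C and hence the same estimated C4 intake. The term is zero whatever the offset, so we will use the standard direct comparison.

We will report the 2.1‰ nitrogen difference with a Welch 95% confidence interval, counting each animal once. Trophic enrichment cancels because all are adult goats. If the interval lies above zero, we will treat heavier manuring as a candidate explanation, together with drier pasture, dung-enriched grazing and physiological differences.

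We will then measure the millet from each area, using the wild herbivores to estimate the unmanaged baseline. Higher δ15N in the compound's crops would strengthen the manuring interpretation.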